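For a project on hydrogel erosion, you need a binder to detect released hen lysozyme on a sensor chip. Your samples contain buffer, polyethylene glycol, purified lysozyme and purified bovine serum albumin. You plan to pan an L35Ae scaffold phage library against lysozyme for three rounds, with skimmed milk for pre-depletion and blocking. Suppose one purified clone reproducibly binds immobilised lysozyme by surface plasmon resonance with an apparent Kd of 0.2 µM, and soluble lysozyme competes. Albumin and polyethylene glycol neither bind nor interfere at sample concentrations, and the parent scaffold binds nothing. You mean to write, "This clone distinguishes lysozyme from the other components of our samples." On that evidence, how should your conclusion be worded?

A specificity claim is usually hard to earn because a few tested proteins have to stand in for everything in serum or a lysate. The inference is sound when the panel represents what the binder will actually meet. Our samples are made from purified ingredients, and we have tested both of the other macromolecules at their working concentrations, so our panel covers the mixture.

We should still ask what the panning could have handed us. Lysozyme is strongly cationic, and immobilising it can expose surfaces absent from the free protein, so we might have selected a clone that only sees the coated form. Competition by soluble lysozyme answers that, and soluble protein is what the gel releases. General stickiness of the scaffold is also unlikely, since the parent binds nothing and the clone ignores albumin. Some of the attraction could be electrostatic, but that would matter if another basic protein were present, and none is.

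Then there is the milk. It contains alpha-lactalbumin, a structural relative of lysozyme, so depletion could have removed clones recognising shared features. That would cost us candidates without undermining the one we recovered. Even if this clone did bind alpha-lactalbumin or casein, neither is in our samples. Albumin is the milk protein that does appear there, and we have measured its behaviour directly. Polyethylene glycol might have shifted the refractive index or altered binding, but the interference test covers that too.

The apparent Kd of 0.2 µM could be influenced by surface density or rebinding. That bears on the sensitivity of the eventual assay, whereas our sentence claims neither an exact affinity nor a detection limit.

We can keep the wording as it stands: "This clone distinguishes lysozyme from the other components of our samples." It is confined to the mixture we tested, and we can be confident in it.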